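Fluorescent reporters are meant to show which cells in a root switch on a gene. One red reporter, though addressed to an internal compartment, partly stays free and passes into adjoining cells. The active zone looks too wide until researchers check which cells have signal in the proper compartment.

Radioactive metals are meant to show where injected cells go. When those cells die, the metal escapes and accumulates in bone, and scans overstate their arrival there. Blood readings are inflated too, as an independent assay of donor DNA reveals.

Each label keeps signalling without its source, and a second kind of evidence is needed to tell the two apart.

**Exercise**

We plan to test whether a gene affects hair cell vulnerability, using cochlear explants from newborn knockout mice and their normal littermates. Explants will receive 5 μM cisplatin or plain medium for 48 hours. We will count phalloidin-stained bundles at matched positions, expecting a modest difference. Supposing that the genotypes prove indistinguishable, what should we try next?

**Solution**

Before raising the dose, examine what was counted. The bundle corresponds to the reporter or the metal, and the cell body to its source. This label remains in place, but cisplatin can decapitate the cell beneath it. Bundle counts therefore overstate survival, a problem small enough to neglect with gentamicin under these conditions. If one genotype leaves more remnants, a real difference could be hidden. That possibility needs testing, and the gene may still have no effect.

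Stain for myosin VIIa as well as with phalloidin, and inspect individual planes through the bodies. In each group, find d, the fraction of bundles without a body. Intact survival equals bundle-based survival × (1 − treated d) / (1 − control d). An apparent 60%, with d of 0.07 after treatment and zero in controls, becomes about 56%. Measure d for each genotype, and compare them using only bundles that have bodies.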